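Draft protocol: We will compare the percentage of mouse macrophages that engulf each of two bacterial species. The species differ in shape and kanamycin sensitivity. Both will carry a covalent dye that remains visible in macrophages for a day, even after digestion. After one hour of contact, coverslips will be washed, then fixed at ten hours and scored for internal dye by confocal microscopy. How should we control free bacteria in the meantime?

Comments: The customary method leaves antibiotic around the cells for hours, long enough for some to be swallowed with the medium. Probably for that reason, even low-dose kanamycin can reduce viable intracellular counts, especially for a sensitive species. Survival comparisons therefore call for drug-free incubation with supernatant plating.

Some of your internal bacteria may die too. But engulfment is over before the drug arrives, and a macrophage scores positive whether its cargo lives or dies. The customary method will serve.

1. Wash three times after the contact hour.
2. Apply kanamycin for two hours, at a dose that kills both species.
3. Change to a low dose that prevents outgrowth of both.
4. Fix at ten hours and score coded coverslips.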